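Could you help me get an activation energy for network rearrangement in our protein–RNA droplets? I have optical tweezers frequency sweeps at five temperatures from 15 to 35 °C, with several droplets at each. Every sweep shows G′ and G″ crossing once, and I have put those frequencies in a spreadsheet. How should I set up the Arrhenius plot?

Extract the times first. Once fast conformational motion contributes over roughly a quarter as much viscosity as the network, the crossing follows that motion, so your slope could describe the wrong process.

At each temperature, jointly fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with ω in rad/s and two modes of viscosity ηᵢ and time τᵢ. Keep the slower time, τ₁, checking that 1/τ₁ lies within your sweep. Plot ln τ₁ against inverse absolute temperature. If the plot is straight, multiply its slope by the gas constant.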